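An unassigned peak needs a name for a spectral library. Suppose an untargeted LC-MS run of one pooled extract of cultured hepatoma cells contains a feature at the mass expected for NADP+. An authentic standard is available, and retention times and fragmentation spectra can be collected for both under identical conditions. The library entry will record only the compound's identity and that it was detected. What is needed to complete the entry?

**What to consider.** Untargeted NADP data need extra work when they are used to say that the pool rose or fell between groups. That direction can be wrong even with replicates and matched controls. The problem is known from one case in cultured cancer cells, and its cause has not been identified. Such a claim calls for fresh cultures, rapid quenching, and calibrated measurement of NADP+ and NADPH per cell.

This entry concerns one pooled extract and records only identity. It makes no comparison that could be reversed, so ordinary identification is enough.

**What to do.** Run the standard and the extract with the same chromatography and collision energy. Compare accurate mass, retention time and fragmentation using the laboratory's usual tolerances. Inspect a blank injection to exclude carryover from the standard. If retention is ambiguous, add standard to a portion of the extract and check that the two elute as one peak.

**Resolution.** If these checks pass, record NADP+ as identified and detected. Use the existing extract, with no new cultures or quantitative assay.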